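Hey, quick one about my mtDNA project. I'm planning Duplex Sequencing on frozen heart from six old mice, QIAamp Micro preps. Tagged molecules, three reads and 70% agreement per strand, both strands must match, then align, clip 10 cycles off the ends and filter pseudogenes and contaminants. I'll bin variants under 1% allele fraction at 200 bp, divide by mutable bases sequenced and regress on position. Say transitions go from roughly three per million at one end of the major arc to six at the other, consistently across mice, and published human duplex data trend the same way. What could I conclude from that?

Duplex Sequencing only calls a change found on both original strands, which removes nearly all PCR errors and single-strand damage. Your clipping covers the main weak spot, end repair, and dividing by mutable bases accounts for coverage and composition. So you could conclude that low-frequency transitions in old mouse heart follow a real, roughly twofold gradient along the major arc, with the human data suggesting it's conserved. If the high end is near the heavy-strand origin, that fits strand-displacement replication, where the parental heavy strand stays single-stranded longest and has more time to deaminate. I'd report the gradient as your finding and replication-linked deamination as its likely explanation.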